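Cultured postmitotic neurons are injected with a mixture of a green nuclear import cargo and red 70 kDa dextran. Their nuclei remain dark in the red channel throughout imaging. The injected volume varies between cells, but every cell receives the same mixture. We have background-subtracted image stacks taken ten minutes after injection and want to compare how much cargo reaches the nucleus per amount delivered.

An injected volume V gives total red fluorescence R = aV. If a fraction p of the cargo enters the nucleus, nuclear green fluorescence is G = bpV. With a and b fixed by the mixture and imaging settings, G/R = (b/a)p.

If the reference were measured where it concentrates f-fold, the quotient would fall f-fold. Dextran does this in worm embryo spindles after envelope breakdown, making polyethylene glycol preferable there. These neurons keep their envelopes, and R covers the whole cell. We therefore compare G/R as usual.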